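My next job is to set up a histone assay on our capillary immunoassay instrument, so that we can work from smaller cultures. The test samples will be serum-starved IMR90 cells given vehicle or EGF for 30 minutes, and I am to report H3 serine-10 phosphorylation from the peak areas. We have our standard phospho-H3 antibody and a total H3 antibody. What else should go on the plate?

I need an H3K9me2S10ph antibody, validated on unmodified, K9me2, S10ph and dual-mark peptides. With these cells and this timing, the detectable increase sits beside dimethylated lysine 9, which stops at least one conventional H3S10ph antibody from binding. Capillaries still depend on antibody recognition, so unchanged peaks could mislead me.

Not every lab gets the same result, so I'll first blot identical replicate vehicle and EGF lysates with both antibodies, scaling each to loading and its own vehicle mean. If only the dual mark climbs, our standard reagent misses the response. I'm reserving capillaries for both.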